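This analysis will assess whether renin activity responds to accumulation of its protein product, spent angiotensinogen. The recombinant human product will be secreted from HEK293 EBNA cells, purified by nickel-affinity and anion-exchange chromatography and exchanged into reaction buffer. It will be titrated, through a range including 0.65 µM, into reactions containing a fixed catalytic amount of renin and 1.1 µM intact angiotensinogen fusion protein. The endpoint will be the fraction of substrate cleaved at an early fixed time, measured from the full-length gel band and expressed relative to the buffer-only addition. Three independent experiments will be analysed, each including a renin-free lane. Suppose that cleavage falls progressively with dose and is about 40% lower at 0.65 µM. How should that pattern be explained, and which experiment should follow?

Spent angiotensinogen lacks the angiotensin I peptide but keeps the protein body, which also contacts renin. I can therefore see how it could occupy the enzyme and compete with intact substrate.

My comparison is with buffer alone, so I should ask whether any added protein would do the same. At 0.65 µM, I am adding only roughly 0.04 mg/mL, about a thousandfold below concentrations at which crowding or viscosity matters. A little inert protein is more likely to protect dilute renin from adsorption than to slow it by 40%. Buffer exchange also makes carried-over salt or imidazole an unlikely cause.

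Could the addition distort my readout? It would if I measured the cleaved protein, but I am following the larger, full-length fusion band. Provided those bands resolve, the added product contributes nothing to that measurement, and the renin-free lane supplies the uncleaved reference.

I would explain the pattern as product inhibition, most likely through renin binding the body of spent angiotensinogen. If it is competitive and the endpoint approximates an initial rate, 40% inhibition implies a Ki of about 1 µM divided by (1 + [S]/Km). That is roughly 0.5 µM if Km is near 1 µM. Next I would measure initial rates across a range of substrate concentrations at several fixed product concentrations, including an unrelated protein such as ovalbumin for comparison. Competition predicts a higher apparent Km with unchanged Vmax, and the fit will give Ki.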